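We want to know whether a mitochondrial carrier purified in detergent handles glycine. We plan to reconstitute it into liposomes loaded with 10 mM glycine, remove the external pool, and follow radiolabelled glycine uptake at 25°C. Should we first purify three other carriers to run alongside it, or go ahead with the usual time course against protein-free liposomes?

Glycine at that concentration, with a purified carrier, does recall a problem. It can nonspecifically raise melting temperatures by up to about a degree, so thermal screens need carriers with unrelated substrates for comparison. Whatever its unknown mechanism, that false positive requires stability to be used as a stand-in for recognition. You have no melting measurement. You will count glycine carried into vesicles, which a slightly higher melting temperature cannot supply.

Take the second route. Prepare both sets of liposomes from the same lipid batch, sample early enough to catch the initial rate, remove external label and subtract the protein-free background. Repeat with independent reconstitutions, and read carrier-dependent uptake as evidence of transport.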